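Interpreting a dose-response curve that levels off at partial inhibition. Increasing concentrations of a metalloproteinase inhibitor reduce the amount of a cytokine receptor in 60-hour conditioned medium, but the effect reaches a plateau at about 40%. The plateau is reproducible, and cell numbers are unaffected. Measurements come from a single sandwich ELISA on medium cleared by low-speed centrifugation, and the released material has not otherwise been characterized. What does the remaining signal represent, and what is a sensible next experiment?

The remaining 60% is most likely receptor released by another route or by cleavage your inhibitor doesn't fully block, and the ELISA cannot distinguish these. The order depends on the receptor, but I would consider these sources:

1. Full-length receptor on vesicles or debris would survive your low-speed spin and accumulate over 60 hours. It should pellet at 100,000 g and retain its cytoplasmic tail.

2. A secreted splice variant needs no cleavage, and becomes the favorite if your receptor has a known one, as IL-6R and IL-7R do. Test by RT-PCR across the transmembrane exon, then by isoform-specific knockdown.

3. An insensitive protease may be cutting it. Try a broader metalloproteinase inhibitor if yours is selective, then serine and cysteine protease inhibitors such as aprotinin and E-64.

4. The long collection may understate inhibition, because drug decays or uncleaved receptor builds up and leaves by other routes. A short collection with fresh drug would then show a deeper block.

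5. The remainder may still depend on ADAM17. BB-94 and GM6001 can leave much of its multi-day, constitutive shedding intact, even at high doses replaced daily. How widely this applies across receptors is uncertain, so test by knockdown.

I would fractionate the medium next. Pretreat for 30 minutes with vehicle or the lowest plateau dose, wash, and collect in fresh treatment for about 6 hours and for 60 hours, using vesicle-depleted serum if serum is needed. Clear at 300 g and 2,000 g, then spin at 10,000 g for 30 minutes and 100,000 g for 90 minutes. Assay the input, both pellets and the final supernatant, with the same mild detergent in samples and standards. Include medium incubated without cells and a dilution series to exclude an assay background, and save the cells for RNA and lysate.

If the resistant signal pellets while the soluble fraction is almost fully inhibited, vesicles explain the plateau. Confirm by blotting with ectodomain and tail antibodies. If it stays soluble, do the RT-PCR first, then stable ADAM17 knockdown alongside the inhibitor panel. Use two shRNAs and a non-targeting control, confirming depletion by blot. If both lower release per cell below the drug plateau, the inhibitor understated ADAM17's contribution. Without an ultracentrifuge, a small size-exclusion column made for vesicle isolation will give you the same separation.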